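When does finding nothing mean that nothing is there? Young brain organoids convert the thyroid hormone T4 into T3, yet their medium can contain no detectable T3. The product has to survive and leave the cells to be counted, and possibly it is retained or destroyed. Give labelled T4 to broken-up tissue, add unlabelled T3 to protect the product and extract the whole reaction, and the conversion shows.

Or take young adult worms expressing the human protein APOE4. Their egg laying fails, but a count of dead or broken neurons misses the damage, because the axons become kinked, for unknown reasons, while staying whole. Both tests demand something beyond the thing being asked about.

Now consider a proposal.

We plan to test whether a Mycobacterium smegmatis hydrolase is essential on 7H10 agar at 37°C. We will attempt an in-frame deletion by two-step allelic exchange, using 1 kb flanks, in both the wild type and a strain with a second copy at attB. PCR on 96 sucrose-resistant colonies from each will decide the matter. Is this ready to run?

The question concerns growth, but the measurement is successful isolation. Whenever a signal needs additional steps, real positives can drop out along the way. Here the ability to grow corresponds to hormone conversion or neuronal damage. The added demand, like export or breakage, is that the mutant arise, compete with wild-type siblings and survive sucrose. A second copy might help at any of those stages, making a dispensable hydrolase look essential. Nobody knows how often this happens, or exactly why.

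So the plan needs another experiment, because a deletion recovered only with a second copy can still be fully viable. Take the confirmed deletion strain and transform it with an empty attB vector bearing a different marker, alongside an equal amount of that vector carrying the gene. Select only for the new marker, wait for slow growers, and verify loss of the old marker and gene. If the empty vector swaps in about as readily as the control, you have your null. If only the control does, essentiality is well supported.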